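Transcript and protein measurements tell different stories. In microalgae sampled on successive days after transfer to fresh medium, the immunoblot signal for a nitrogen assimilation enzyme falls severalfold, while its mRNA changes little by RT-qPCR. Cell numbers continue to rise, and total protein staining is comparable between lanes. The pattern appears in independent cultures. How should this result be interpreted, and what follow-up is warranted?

This most likely reflects real regulation after transcription. As cultures consume nitrogen and shade themselves, translation can slow or degradation increase while mRNA persists. Growth alone can dilute the enzyme fourfold in two doublings once synthesis stops.

I would follow up in this order:

1. Check blot linearity with a dilution series, and confirm that two or three qPCR reference genes are stable.
2. Repeat at a fixed hour daily, measuring enzyme activity and residual nitrogen. Resupply nitrogen to half of a late culture, where recovery would implicate depletion.
3. Calculate enzyme per millilitre of culture. A constant amount suggests dilution, whereas a fall indicates degradation.

If this is Symbiodiniaceae nitrate reductase, compare starved and well-fed inocula, since the band can surge when starved cells meet nitrate yet be faint during steady growth on it.

If mechanism matters, compare early and late cultures by cycloheximide chase. Otherwise, report reduced protein abundance without a matching transcript change.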